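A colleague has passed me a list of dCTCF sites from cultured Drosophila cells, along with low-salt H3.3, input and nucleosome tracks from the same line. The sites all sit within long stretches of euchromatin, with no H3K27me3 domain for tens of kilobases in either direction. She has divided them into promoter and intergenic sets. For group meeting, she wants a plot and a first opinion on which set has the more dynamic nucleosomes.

Seeing dCTCF beside H3.3 makes me check the locations. Where this protein occupies the edge of an H3K27me3 domain, H3.3 can be high even though metabolic labeling shows locally slow replacement. Her sites are nowhere near such an edge, and the disagreement does not extend to dCTCF sites away from boundaries. I can treat H3.3 as the usual rough guide to exchange.

I will normalize it to input, center windows on the dCTCF summits, and average her two sets separately. For each, I will compare the signal near the summit with its own flanks, using identical intervals. Nucleosome density goes underneath so that I do not mistake a gap in occupancy for a shortage of the variant. Resampling sites will give me uncertainty bands, and a heat map will reveal whether a handful of loci dominate.

If one set is clearly more enriched, I will tell her that it probably turns over faster on average, without quoting a rate. The tracks she sent are enough for that opinion.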